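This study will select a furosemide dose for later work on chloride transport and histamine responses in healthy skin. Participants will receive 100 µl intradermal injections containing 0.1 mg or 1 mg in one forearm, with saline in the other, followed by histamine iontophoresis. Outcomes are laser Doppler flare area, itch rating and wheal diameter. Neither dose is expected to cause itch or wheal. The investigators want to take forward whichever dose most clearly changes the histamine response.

**Conditions.** Each dose and its saline control will also be given without histamine, because symptom-free injections can still raise perfusion. We anticipate roughly 3 cm² of flare from saline, with an extra 1.5 cm² at 0.1 mg and 3–4 cm² at 1 mg. Ranking challenged sites alone could select the higher dose merely for its own vasodilation.

**Measurement.** Fields of 25 cm² will be scanned before injection and every minute for ten minutes, then at matched times after challenge. Flare will comprise contiguous pixels above the site's baseline mean plus two standard deviations, converted to area.

**Analysis.** We will first estimate drug minus saline without histamine, within participants. We will subtract this from the corresponding difference with histamine and compare doses on the remainder. Because areas may combine nonlinearly, selection will be provisional. It will not establish a transporter mechanism, since saline does not match the drug's alkalinity.

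**Pilot.** Existing evidence is sparse and conflicting. A pilot will check the anticipated background, and the variability of its paired differences will determine sample size.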